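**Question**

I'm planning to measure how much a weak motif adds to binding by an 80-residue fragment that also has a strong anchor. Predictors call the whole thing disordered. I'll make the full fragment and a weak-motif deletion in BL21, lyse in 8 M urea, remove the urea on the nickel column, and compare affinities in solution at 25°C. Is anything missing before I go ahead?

**Best answer**

You are unfolding something and trusting it to come back as it was. Whenever binding relies on neighbouring parts holding a shape, disrupting them makes the interaction look weaker. There is a nanobody that recognises two histone proteins as a pair and neither separately, so testing the purified pieces rejects its real target.

In your fragment, the supporting neighbour is probably local structure that positions the weak motif while the anchor is bound. Urea could impair the full fragment while leaving the anchor-only deletion unchanged. The gap would shrink, and you would undervalue the motif.

A disorder prediction doesn't exclude such structure, and washing out urea may not recover it. The evidence is limited to one protein pair, but native purification is the sensible default. Lyse both constructs cold with lysozyme and keep them away from denaturants and heat. Also measure occupancy of the weak motif's pocket by competition fluorescence polarization, which can expose damage that overall affinity hides. For a probe with a Kd near 10 µM, try 1 µM probe and 4 µM partner.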